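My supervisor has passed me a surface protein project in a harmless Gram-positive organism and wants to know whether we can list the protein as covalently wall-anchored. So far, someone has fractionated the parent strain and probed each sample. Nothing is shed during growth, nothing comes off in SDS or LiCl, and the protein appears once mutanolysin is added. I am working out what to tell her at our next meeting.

Wall digestion releases proteins whether they were bonded to peptidoglycan or merely held fast within it. Since some of the latter survive both washes, even sortase-free cells could give our result. All I can tell her yet is that the association is tight. I will propose deleting every sortase, or disrupting the sorting motif, and comparing equally loaded fractions with the parent's. Protein newly appearing in the medium or washes would support anchoring by that route. An unchanged blot would leave us needing to examine the linkage chemically.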